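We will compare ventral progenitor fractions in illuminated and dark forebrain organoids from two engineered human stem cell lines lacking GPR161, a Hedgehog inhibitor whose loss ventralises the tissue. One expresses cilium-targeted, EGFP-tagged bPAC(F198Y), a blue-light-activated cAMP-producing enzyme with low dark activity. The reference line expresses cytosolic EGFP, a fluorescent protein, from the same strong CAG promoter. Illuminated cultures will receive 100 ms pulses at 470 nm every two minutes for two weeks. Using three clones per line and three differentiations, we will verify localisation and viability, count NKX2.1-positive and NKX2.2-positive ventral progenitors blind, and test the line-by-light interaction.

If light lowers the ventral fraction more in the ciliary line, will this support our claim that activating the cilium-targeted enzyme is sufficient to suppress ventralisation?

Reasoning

Blue light can warm cultures and generate reactive products in the medium, either of which might alter progenitor numbers. Your pulses occupy 0.1 seconds in every 120, however, which adds up to about 17 minutes over two weeks. More importantly, the reference line receives the same exposure and also expresses EGFP, so general effects of illumination are subtracted in the interaction. Selective loss of ventral cells could resemble a change in fate, but your viability checks make substantial killing unlikely to pass unnoticed.

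Expression of the enzyme might have effects of its own, particularly from a strong promoter. Any cAMP made in darkness could lower the starting ventral fraction, but the F198Y variant limits that activity, and each line is compared with its own dark cultures. A lower baseline would generally leave less room for a further fall, making your predicted result harder to obtain. An unusual clone or batch is also an unconvincing explanation for an effect that holds across three clones and three differentiations, counted blind.

Then there is the question of where the cAMP acts. It diffuses, and some enzyme may sit outside the cilium, so illumination could raise cAMP in the cell body too. Cytosolic EGFP makes no cAMP and cannot tell you whether a cytosolic enzyme would work equally well. That would matter if you were claiming that the signal must be confined to the cilium. Your claim, though, is that activating this cilium-targeted enzyme is sufficient, and that remains true even if some of its product spreads. The direction also fits the biology, since cAMP activates protein kinase A, which promotes GLI repressor formation and opposes Hedgehog signalling downstream of the missing GPR161.

Yes, a clearly greater fall in the ciliary line, with localisation and viability confirmed, would support your claim as worded in these GPR161-deficient organoids. I am fairly confident that the comparison answers the question you are asking, so go ahead as planned.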